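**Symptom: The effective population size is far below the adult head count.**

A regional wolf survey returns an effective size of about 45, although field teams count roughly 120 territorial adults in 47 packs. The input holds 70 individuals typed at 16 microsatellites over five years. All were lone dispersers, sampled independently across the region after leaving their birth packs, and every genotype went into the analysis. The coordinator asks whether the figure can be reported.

**Action:** Report the estimate with its confidence interval and sample size. Sibship estimates can come out too low when a dense sample of families, including young still at home, is stripped of close kin over distances wider than a territory. These wolves were independently sampled dispersers and none was removed, so there is no exclusion distance to correct. Keep any siblings that turned up by chance, since their frequency carries the signal. An effective size well below the adult count and near the number of packs is ordinary for European wolves.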